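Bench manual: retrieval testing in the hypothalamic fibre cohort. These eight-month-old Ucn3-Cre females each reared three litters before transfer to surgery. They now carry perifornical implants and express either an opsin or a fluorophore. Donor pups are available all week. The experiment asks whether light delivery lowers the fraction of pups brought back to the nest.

1. Confirm pup history from the cage cards. Baselines endanger experiments in pup-naive virgins, where one unstimulated encounter can establish parenting that resists stimulation. These females have reared three litters, so that concern does not apply.

2. Record unstimulated baselines as usual, because stable retrieval gives a dependable reference.

3. Counterbalance light and no-light sessions in both groups to spread day effects evenly. There is no need to stimulate first.

4. Compare within-mouse changes between opsin and fluorophore groups to account for the light itself, and report the result as applying to experienced females.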